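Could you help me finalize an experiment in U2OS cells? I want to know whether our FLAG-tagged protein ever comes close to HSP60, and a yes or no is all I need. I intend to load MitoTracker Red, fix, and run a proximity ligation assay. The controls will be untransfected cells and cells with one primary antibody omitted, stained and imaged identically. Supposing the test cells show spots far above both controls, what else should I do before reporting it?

You can keep your design. People working with cultured human cells find fewer ligation spots in MitoTracker-loaded samples, so when the number matters, the precaution is to count whole-cell projections without dye and show location on parallel stained coverslips. You are asking only whether proximity occurs. A signal that stands far above matched controls answers that even if some spots are missing.

Process all your stained coverslips together, set one threshold from the controls, and show the images side by side. With the result you describe, report that the two proteins come close together.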